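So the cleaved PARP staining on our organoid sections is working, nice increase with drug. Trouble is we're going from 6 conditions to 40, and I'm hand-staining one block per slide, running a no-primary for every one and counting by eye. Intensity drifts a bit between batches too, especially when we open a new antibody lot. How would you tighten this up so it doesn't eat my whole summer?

Array the organoids so that 40 conditions fit on two or three slides.

- Load fixed organoids into multiwell agarose moulds, or core existing blocks. Use an asymmetric layout with duplicates, plus vehicle and known-positive controls in every block.
- Stain each replicate experiment together, with fixed DAB timing and one no-primary per run. Borrow an autostainer if possible.
- Buy one antibody lot for the whole study. If you must change, titrate it against the old one on adjacent sections.
- Scan the slides and batch-count percent positive cells in QuPath, which tolerates drift better than intensity does. Exclude luminal debris and check a few images against your manual counts.

Pilot the array with your original six conditions before committing the rest.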